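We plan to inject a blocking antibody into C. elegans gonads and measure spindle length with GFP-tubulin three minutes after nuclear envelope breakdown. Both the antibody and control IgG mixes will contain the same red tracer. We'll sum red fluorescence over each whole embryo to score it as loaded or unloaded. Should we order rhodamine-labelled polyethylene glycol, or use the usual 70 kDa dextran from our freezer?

Best answer: A supposedly neutral marker will be present just when you take your measurement, so ask whether its own behaviour can enter the result. A reference that mimics an effect shrinks that effect when you correct by it. Dextran can do this, since it collects around the spindle after breakdown, and dividing a protein's local intensity by it can wipe out true enrichment.

It will probably collect there in your embryos too. But you are summing red over the whole embryo for a yes-or-no decision, and moving dye within an embryo doesn't change how much it contains. Your actual readout is a distance in the green channel, with no tracer in the denominator. Use the dextran you have in both mixes, and score loading as planned.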